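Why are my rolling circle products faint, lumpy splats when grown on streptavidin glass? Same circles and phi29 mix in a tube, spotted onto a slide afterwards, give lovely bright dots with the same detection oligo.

Most likely they are sticking to the surface as they grow. In a tube, the strand coils into a ball before it meets glass. On the slide, new DNA can get pinned at scattered points, spreading the signal into a faint patch with several lumps. Your tube result clears the circles, enzyme and detection oligo.

Add 15% PEG 4000 during growth (15 µL of 50% stock per 50 µL reaction). It should give bright, round dots that survive washing, possibly by keeping the DNA off the surface while it coils. Compaction oligos tend to give far fewer countable spots here. Amplify for two hours at 37 °C and never let the well dry.

The optimum may vary with the coating, so compare 0, 10, 15 and 20% PEG on one slide, and measure total intensity per object against dots grown equally long in the tube. Similar totals mean the DNA in the splats is just spread out. Much lower totals suggest that growth is also hindered, so try a longer spacer between biotin and primer. If the splats share a direction, wash more gently.

If they stay ugly, block for 30 minutes with 1% biotin-free BSA and include 0.2 mg/mL BSA and 0.05% Tween 20 in the reaction, which also limits loss of polymerase to the glass. Failing that, switch to PEG-passivated glass with sparse biotin and neutravidin. Or, if their original position doesn't matter, just keep amplifying in the tube.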